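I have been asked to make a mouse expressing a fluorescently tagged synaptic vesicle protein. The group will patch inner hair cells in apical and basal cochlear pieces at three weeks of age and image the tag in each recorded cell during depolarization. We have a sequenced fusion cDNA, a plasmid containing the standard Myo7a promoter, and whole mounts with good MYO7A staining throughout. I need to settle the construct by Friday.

My first question is whether this promoter reaches the cells we will record. It follows the canonical Myo7a transcript, whereas the antibody sees several isoforms together. That causes trouble when an experiment needs outer hair cells, because the promoter is weak in them at the apex and essentially silent at the base, where their MYO7A probably comes from another start site.

Every recording here is from an inner hair cell. The canonical isoform supplies most of the MYO7A in those cells, and the promoter drives them strongly. Using basal pieces does not change that, since the drop toward the base concerns outer hair cells. I will use the plasmid we have.

First, I will assemble the Myo7a promoter, the fusion cDNA and a polyA signal, in that order, and sequence the finished construct.

Second, I will cut the cassette away from the backbone, purify it and submit it for pronuclear injection.

Third, I will genotype the pups and breed several founders as separate lines, because insertion site and copy number affect any randomly integrated transgene.

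Fourth, I will prepare whole mounts from their offspring at three weeks, counterstain for MYO6, and image the apical, middle and basal turns at identical settings. For each turn I will record the fraction of inner hair cells carrying the tag and divide tag intensity by MYO6 intensity. I will note outer hair cell labeling separately. Some apical signal there would be unsurprising, and it will not interfere with imaging a single patched inner hair cell.

Finally, I will choose a line with consistent, moderate expression and compare its calcium currents and exocytosis with those of nontransgenic littermates, to make sure the fusion leaves the synapse working normally.

I can order the cloning primers today.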